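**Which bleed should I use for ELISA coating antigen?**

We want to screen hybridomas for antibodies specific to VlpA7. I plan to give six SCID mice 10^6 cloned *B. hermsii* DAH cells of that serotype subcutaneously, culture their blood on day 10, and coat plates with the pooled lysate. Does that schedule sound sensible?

**Best answer:** Most of those cultures will contain a switched serotype alongside VlpA7, even though the mice make no antibody. A positive well could therefore be recognizing the wrong protein.

Pilot a few mice first. Amplify, digest and sequence the vmp expression locus from the inoculum and from day-3 and day-10 blood, both uncultured and cultured. Include a known mixture to establish sensitivity. If mixing is confined to day 10, try day 3, yield permitting. Type each culture separately, and coat only with those pure enough for your screen.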